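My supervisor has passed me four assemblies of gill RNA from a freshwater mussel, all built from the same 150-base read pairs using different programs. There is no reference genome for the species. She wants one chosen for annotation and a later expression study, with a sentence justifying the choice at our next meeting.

Ordinarily the best score wins, but each score has favorites. RSEM-EVAL rewards completeness and excuses duplicates and misassemblies despite penalizing size. TransRate excuses fragments and can invert the ranking. Findings vary among labs, so I will check by running both with identical reads and length cutoffs. If they conflict, I will drop candidates clearly short of complete BUSCOs and proteins spanned by single contigs. Among similarly complete survivors, I will take the one with the lowest duplicated BUSCO and uncovered-base fractions, and show her both scores.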